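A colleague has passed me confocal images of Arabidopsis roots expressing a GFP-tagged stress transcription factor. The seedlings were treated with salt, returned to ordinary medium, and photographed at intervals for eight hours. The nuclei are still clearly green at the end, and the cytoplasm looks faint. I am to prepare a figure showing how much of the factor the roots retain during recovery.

These pictures locate GFP, which can outlast the factor it was attached to. Free GFP usually spreads into plant cytoplasm, but it also lights up nuclei, and apparent nuclear retention in a fungus makes me wary of trusting faint cytoplasm. I need roots frozen at each imaging time, extracted cold with protease inhibitors, and blotted with anti-GFP down to 27 kDa. If the full-length share of GFP signal stays high, I can use brightness. Otherwise I will plot the loading-normalized full-length band. For now, my caption can claim only persistent fluorescence.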